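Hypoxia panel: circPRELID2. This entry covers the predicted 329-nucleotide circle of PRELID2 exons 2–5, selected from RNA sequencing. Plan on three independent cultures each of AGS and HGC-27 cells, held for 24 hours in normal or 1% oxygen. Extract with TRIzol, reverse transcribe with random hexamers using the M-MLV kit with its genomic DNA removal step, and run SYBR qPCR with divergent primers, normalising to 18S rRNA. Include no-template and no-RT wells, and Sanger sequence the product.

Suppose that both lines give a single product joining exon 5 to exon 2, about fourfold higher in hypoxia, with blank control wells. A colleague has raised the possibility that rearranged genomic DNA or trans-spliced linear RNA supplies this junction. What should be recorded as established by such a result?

I first ask what could supply this junction. Rearranged DNA would amplify without reverse transcription, so the blank no-RT wells exclude it as the template. A transcribed exon duplication would pass that control, but I would need the same rearrangement in two unrelated lines, which is improbable.

Trans-spliced linear RNA is harder to exclude, because its junction sequence would be identical. However, it would have to supply much of the signal to change my reading. Trans-splicing is rare in human cells, whereas back-splicing of internal exons, often starting at exon 2, is common. I think it an unlikely source.

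Next I ask what differs between conditions besides oxygen. Reverse transcriptase can travel repeatedly around a small circle and inflate its count, but that should affect both conditions similarly and cancel. A change in 18S would not cancel, and hypoxia does slow ribosome production. Still, ribosomes last for days and dominate total RNA, so with equal input I cannot see 18S shifting by the two cycles needed.

I would record that both lines express an RNA joining PRELID2 exon 5 to exon 2, raised about fourfold relative to 18S after 24 hours at 1% oxygen, and that it is very probably the predicted circle. RNase R resistance against a linear control would test circularity directly, and sequencing around the circle would confirm its 329-nucleotide length. I expect the assignment to hold. Whether the rise reflects more host transcription or more back-splicing remains open.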